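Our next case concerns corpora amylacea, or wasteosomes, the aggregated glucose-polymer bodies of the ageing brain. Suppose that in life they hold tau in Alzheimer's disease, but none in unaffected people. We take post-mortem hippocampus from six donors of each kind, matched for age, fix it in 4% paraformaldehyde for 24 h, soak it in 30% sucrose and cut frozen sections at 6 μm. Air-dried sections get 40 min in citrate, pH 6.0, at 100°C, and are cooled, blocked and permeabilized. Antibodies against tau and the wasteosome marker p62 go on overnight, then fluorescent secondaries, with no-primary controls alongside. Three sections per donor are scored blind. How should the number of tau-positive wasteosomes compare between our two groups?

Before we can count tau inside a wasteosome, the wasteosome has to survive our preparation. These bodies are mostly aggregated glucose polymer, rather like starch grains, with a small amount of protein trapped inside. Paraformaldehyde cross-links proteins well but does little to fix polysaccharide, and starch-like material swells and dissolves in boiling water. At 6 μm, we have also cut most of the bodies open, exposing their interiors directly to the buffer.

Forty minutes at 100°C is therefore likely to dissolve much of the scaffold and release the proteins it holds, including tau. We may be left with holes or partial rims, some still staining for p62. Both groups get the same treatment, but only the Alzheimer's wasteosomes have tau to lose, so the loss erases the difference we came to measure. Blind scoring and no-primary controls cannot reveal this, and nearby tangles may stain brightly, reassuring us that all is well.

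To recover the difference, we would try a series of shorter retrieval times on adjacent sections, using periodic acid–Schiff and p62 staining to compare the bodies with those in unheated sections. We want enough heating to unmask tau while leaving them intact.

With the protocol as written, we should expect few or no tau-positive wasteosomes in either group, and little or no difference between them, even though the difference exists in life.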